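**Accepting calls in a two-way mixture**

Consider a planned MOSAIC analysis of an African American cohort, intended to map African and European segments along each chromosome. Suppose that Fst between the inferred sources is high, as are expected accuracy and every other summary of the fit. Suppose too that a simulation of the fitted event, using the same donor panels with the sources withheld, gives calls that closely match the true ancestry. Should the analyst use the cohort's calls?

Yes. The danger in human MOSAIC analyses comes when high source Fst is the only ground for trust, because across real fits it says almost nothing about expected accuracy. One then needs expected accuracy itself, together with Rst, a measure of how differently the donor panels relate to the two sources.

Here the other summaries are already favourable, and the matched simulation tests these very panels against known ancestry. Confidence therefore does not depend on divergence. The analyst should accept the fit and map the segments as planned.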